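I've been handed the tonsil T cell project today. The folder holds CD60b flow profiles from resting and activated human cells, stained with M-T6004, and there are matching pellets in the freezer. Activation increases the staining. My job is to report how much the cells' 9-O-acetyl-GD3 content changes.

Ordinarily I would take the fluorescence ratio, but that credits the lipid with everything this sugar-binding antibody sees. In pre-B leukemia extracts it detects many proteins, including sialylated nucleolin near 100 kDa and a band near 75 kDa. I don't know whether my T cells share that pattern. Since 9-O-acetyl sialic acid on proteins can last through SDS-PAGE and transfer, I'll blot both conditions and look. Bands won't tell me what fraction of the staining to subtract, so my ganglioside figure must come from lipid mass spectrometry, with no alkaline cleanup.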